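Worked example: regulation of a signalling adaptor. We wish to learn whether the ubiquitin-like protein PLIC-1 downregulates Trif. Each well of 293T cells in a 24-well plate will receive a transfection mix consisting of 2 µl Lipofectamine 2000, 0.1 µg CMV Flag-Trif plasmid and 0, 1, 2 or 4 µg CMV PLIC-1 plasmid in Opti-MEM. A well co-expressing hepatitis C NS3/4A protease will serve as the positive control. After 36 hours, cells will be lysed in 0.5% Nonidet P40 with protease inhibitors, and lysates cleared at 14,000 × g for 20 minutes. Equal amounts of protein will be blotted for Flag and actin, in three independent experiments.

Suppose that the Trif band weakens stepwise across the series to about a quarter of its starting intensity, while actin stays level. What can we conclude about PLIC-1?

I notice that PLIC-1 is not the only thing changing across this series. With no filler plasmid, total DNA rises from 0.1 to 4.1 µg while Lipofectamine stays at 2 µl. That amount of lipid suits roughly 0.8 µg, so the top dose is about fivefold over. Undercharged complexes deliver poorly, and the Trif plasmid becomes just one part in 41 of the DNA. The extra CMV promoters may also compete for expression machinery. Together, these could easily cause a fourfold fall. Actin would stay level because it comes from all cells, transfected or not, and NS3/4A only shows that I can detect Trif loss.

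I also wonder about the discarded pellet. Trif forms aggregates and PLIC-1 associates with aggregated proteins, so Trif could become insoluble in mild detergent without being destroyed. That is plausible, though less compelling than the DNA imbalance.

I cannot conclude that PLIC-1 downregulates Trif, since an irrelevant CMV plasmid would probably weaken the band too. I would repeat this with total DNA fixed near 0.8 µg using a matched CMV filler, co-transfect a constant amount of CMV-GFP, and blot whole-cell SDS lysates. Trif falling while GFP holds steady would then support specific downregulation.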